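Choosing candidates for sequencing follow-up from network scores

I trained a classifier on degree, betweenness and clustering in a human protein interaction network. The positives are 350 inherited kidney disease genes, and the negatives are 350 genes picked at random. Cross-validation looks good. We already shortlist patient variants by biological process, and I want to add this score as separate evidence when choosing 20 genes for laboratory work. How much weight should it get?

Give it no separate weight until you have changed the negatives. Kidney disease genes concentrate in functions such as cilium assembly and ion transport, which have their own network positions. Your classifier may simply recognise those functions, in which case you would count the same evidence twice. Degree-matched negatives or a systematically screened network would leave this possibility open.

Assign several dozen broad Gene Ontology processes, excluding electronic and physical-interaction evidence. Using annotated genes only, draw as many negatives as positives from a pool free of kidney and related disease genes. Calculate Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count positives and negatives in process t. Since genes belong to several processes at once, improve the whole set through random one-for-one swaps, keeping those that lower the sum until it levels off.

Repeat from many independent starts, check that the sets are not nearly identical, then retrain and cross-validate on each. If performance falls to chance, the score shows no value beyond function. Otherwise, base its weight on the performance that remains.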